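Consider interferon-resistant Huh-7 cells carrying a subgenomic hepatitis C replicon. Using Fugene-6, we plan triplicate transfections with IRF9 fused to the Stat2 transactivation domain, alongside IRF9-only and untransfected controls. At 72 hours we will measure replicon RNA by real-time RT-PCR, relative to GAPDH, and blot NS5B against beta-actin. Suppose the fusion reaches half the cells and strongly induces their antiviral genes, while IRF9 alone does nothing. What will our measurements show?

Let's follow the replicon from the cells to the final ratio. We start with two populations in each well. In the half receiving the fusion, IRF9 brings the Stat2 activation domain to antiviral promoters, bypassing upstream interferon signalling. Replication falls, and existing RNA and NS5B decay. With half-lives of very roughly half a day, 72 hours allows substantial loss, even after a delay for expression.

The other half keeps replicating, and we lyse everything together. Could protection spread to those neighbours? It would mainly need secreted interferon, to which these cells respond poorly, so we expect little help. If the transfected half loses 80 to 100 percent of its replicon, the well retains 50 to 60 percent.

Could we instead be seeing toxicity? Cells that die and detach take their GAPDH and actin with them, so cell loss largely cancels in our ratios. Killing transfected cells would actually enrich the unsuppressed population and shrink the effect. Surviving but stressed cells could support less replication, but mimicking our result would take a severe, fusion-specific disturbance. IRF9 alone covers the reagent and plasmid burden, and nothing here suggests that much additional damage. A cell count at harvest would be a sufficient first check.

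So we expect replicon RNA relative to GAPDH to fall to roughly half to two-thirds of control, a shift of up to about one PCR cycle. NS5B should be correspondingly weaker against actin but clearly present, while IRF9-only and untransfected wells should look alike. That modest fall reflects strong suppression in the cells we reached.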